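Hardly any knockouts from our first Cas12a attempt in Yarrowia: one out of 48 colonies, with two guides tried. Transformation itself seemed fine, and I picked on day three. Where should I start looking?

I'd first suspect that you picked too early, since editing in Yarrowia often needs extra outgrowth. Grow a few transformants in selective liquid for two to four more days at 28 to 30 °C, replate, and screen again. Sequencing the pooled target amplicon before and after will show whether edits are accumulating.

If they aren't, suspect the guides, as two is a small sample. Try three or four more with TTTV PAMs early in the coding sequence, alongside a published control guide against CAN1, scored on canavanine.

If the control also fails, look at expression. You want codon-optimized Cas12a with an NLS under a strong promoter such as UAS1B8-TEF, and the matching direct repeat upstream of the spacer. At that point, requesting a validated Yarrowia plasmid is usually quicker than rebuilding.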